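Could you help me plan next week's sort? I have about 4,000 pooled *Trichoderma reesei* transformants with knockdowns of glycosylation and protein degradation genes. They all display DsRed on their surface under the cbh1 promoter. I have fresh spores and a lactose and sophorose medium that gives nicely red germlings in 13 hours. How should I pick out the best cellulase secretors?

Sort later. These genes probably limit output only under heavy secretion, so improved germlings can look parental. Grow library and parent on glucose for 24 hours, then induce on 2% microcrystalline cellulose for about 72 hours. Mycelium won't pass the nozzle, so digest it to protoplasts and filter. Usable DsRed signal survives wall removal. Sort cells brighter than the parent into glucose medium with 1 M sorbitol, expecting about a third to survive. The timing isn't optimized, so harvest later if the populations overlap, and confirm secretion in flasks.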